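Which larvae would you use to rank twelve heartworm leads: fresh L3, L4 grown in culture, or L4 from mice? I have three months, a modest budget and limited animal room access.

I'd rank all twelve on fresh L3, using the moult to L4 as the main readout, then confirm the best two or three on L4 from mice. L3 need no animal room, give you the numbers for repeat curves, and can be shipped from a supplier such as FR3.

Use about ten larvae per well in triplicate, with six threefold doses from 10 µM, at 37°C and 5% CO2 in medium with 10% serum. Score motility daily and count cast cuticles through day six, with DMSO and moxidectin controls. Two independent batches will take roughly 5,000 larvae, so if that's too many, screen at 1 and 10 µM first and run curves on the best half. Pilot your serum lot, because poor control moulting ruins the assay.

Book one group of NSG mice now, or ask a collaborator, for a day 14 recovery in month two. That leaves time for a repeat. Mouse L4 are closest to what a preventive must kill, and they can be far less sensitive than cultured L4, needing tens of micromolar moxidectin to stop moving. The gap for your leads may differ, so extend their series two to three logs above the IC50 in culture, as far as solubility allows.

Cultured L4 are the fallback if you can't get mice, but they are stunted even when moving well and may flatter your compounds. If your leads target Wolbachia or act like macrocyclic lactones, motility will undersell them, so spend the animal slots on dosing infected mice instead.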